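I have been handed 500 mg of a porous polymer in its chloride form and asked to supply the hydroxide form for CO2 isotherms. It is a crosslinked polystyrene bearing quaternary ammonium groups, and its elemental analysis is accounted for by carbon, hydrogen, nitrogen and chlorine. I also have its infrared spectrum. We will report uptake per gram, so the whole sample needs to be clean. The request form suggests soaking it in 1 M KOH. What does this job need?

There is no metal in this solid. Its chloride is simply the counterion to charged groups that are covalently attached to an organic backbone.

That decides my choice of base. If this were Co2Cl2(bbta), KOH could leave significant Co(OH)2 in the product, probably by pulling cobalt away from the linker. I would then use three 24-hour soaks in fresh 1 M aqueous ammonia, at room temperature and 1 mL per mg. Experience with that side reaction varies between laboratories, so anyone making the cobalt material should check it by diffraction and elemental analysis. My polymer has nothing from which a metal hydroxide could precipitate, and a high hydroxide concentration is just what displaces chloride from its exchange sites. I will use KOH as requested.

1. I will wet the polymer and let it swell in degassed, deionized water so that the solution can reach its interior.
2. I will stir it gently in 50 mL of fresh 1 M KOH for a few hours at room temperature, keeping the bottle capped to limit carbonate formation.
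3. I will filter and repeat with new solution until a portion of filtrate, acidified with nitric acid, gives no more cloudiness with silver nitrate than a KOH blank does.
4. I will wash the solid under nitrogen with CO2-free water until the washings are near neutral, because leftover KOH would also capture CO2.
5. I will dry it under vacuum without heating and measure it promptly, since quaternary ammonium hydroxides can degrade when hot or very dry. Any storage will be under nitrogen.
6. I will submit a portion for chlorine analysis and compare the new infrared spectrum with the original.

If the chlorine is gone and the polymer bands are intact, the sample can go on the analyzer.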